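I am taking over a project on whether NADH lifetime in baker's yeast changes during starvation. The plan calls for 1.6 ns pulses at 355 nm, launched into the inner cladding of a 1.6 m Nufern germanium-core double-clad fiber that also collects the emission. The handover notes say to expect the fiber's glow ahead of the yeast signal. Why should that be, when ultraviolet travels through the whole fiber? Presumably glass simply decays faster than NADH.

The essential step is to gate away the first pulse before calculating anything. Otherwise, a fall in NADH brightness would give the early light more weight and masquerade as a shorter lifetime.

I can count on the early arrival in this arrangement, but my fast-decay idea does not account for it. Even a brief glow, if produced evenly along the fiber, would keep arriving until the yeast signal began. The timing suggests a source concentrated at the input, plausibly the core catching some ultraviolet, perhaps with a share from the outer cladding. Whichever glows, the yeast signal needs a round trip of about 16 ns.

I will record saline and my most dilute starved suspension at experimental power on each channel. The saline response has to be unsaturated and over before the yeast response begins. Failing that, I will try a longer lead, then blank subtraction if needed.

Given a clean valley, I will integrate from there through the full tail. My reported lifetime will be Σ(time × signal)/Σ(signal) in that window, minus the instrument response's mean time with transit included.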